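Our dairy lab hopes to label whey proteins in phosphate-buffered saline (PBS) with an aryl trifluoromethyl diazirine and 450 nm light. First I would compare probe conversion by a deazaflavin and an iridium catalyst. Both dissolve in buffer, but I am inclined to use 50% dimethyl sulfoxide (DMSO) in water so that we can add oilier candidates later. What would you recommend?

Use PBS. With one deazaflavin, 50% DMSO stretches diazirine conversion from about five minutes to beyond fifteen, whereas 2% allows it to finish. Yours may differ, but a similar slowdown would bias your choice against it. Add 10 µL each of 10 mM probe and 1 mM catalyst in DMSO to 1 mL of PBS. Seal, sparge with argon for 10 minutes, and illuminate for 1, 2, 5 and 15 minutes. Read the remaining probe by fluorine NMR with an internal standard and dark control, then pick whichever active catalyst labels whey protein better.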